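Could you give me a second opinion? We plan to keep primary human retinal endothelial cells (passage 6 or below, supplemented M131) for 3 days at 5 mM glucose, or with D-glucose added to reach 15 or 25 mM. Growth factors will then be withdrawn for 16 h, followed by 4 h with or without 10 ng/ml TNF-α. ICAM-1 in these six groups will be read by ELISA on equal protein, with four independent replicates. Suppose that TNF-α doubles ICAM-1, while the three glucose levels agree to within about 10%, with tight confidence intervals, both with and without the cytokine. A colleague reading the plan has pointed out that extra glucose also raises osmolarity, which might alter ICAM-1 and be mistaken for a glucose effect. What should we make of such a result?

I'll start with what differs between the groups besides glucose metabolism. Adding 10 or 20 mM glucose raises osmolarity by roughly 3 or 7%, so your colleague has identified a real difference. Had ICAM-1 risen, I would want a mannitol or L-glucose control to explain why. Here, though, there is no change to misattribute.

Could an osmotic effect be hiding a glucose effect? It would have to be opposite in direction and nearly equal in size at both concentrations, in both resting and stimulated cells. That seems unlikely for a mild osmotic shift to which the cells have had days to adapt. The doubling with TNF-α also shows that the cells can raise ICAM-1 and that the ELISA, on equal protein, can detect it.

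I would take the result at face value. Assuming the assigned glucose levels continue through withdrawal and stimulation, TNF-α doubles ICAM-1, while up to 25 mM glucose has little or no effect on either basal or induced levels. An osmotic control isn't needed for that conclusion. I would report the confidence intervals as bounds on any glucose effect and keep the claim to ICAM-1 protein over this exposure period.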